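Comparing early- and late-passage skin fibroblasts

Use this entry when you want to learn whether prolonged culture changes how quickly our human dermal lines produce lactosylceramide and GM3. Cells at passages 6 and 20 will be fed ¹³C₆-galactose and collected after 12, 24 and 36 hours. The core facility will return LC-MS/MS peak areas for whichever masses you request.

Most labeled lactosylceramide and GM3 in these cells contains two heavy hexoses, even in high-glucose medium.

1. Feed 2.5 mM tracer in regular DMEM with 25 mM glucose. Withholding glucose to favor the tracer may leave you with poorer labeling.
2. Request M+6 and M+12 alongside each unlabeled lipid, adding 6.02 and 12.04 to its singly charged precursor. Requesting just M+6 captures less than a third of the labeled molecules.
3. Add the two labeled areas, since both represent new lipid, and compare passages on that total at each time.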